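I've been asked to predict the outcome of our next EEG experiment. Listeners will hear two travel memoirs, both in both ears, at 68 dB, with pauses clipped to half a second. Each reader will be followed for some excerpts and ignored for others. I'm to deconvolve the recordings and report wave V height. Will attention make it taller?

Height relative to what, though? I'm assuming a level floor under a tiny peak. Deconvolution can spread big, slow responses into that floor, even before zero lag.

Those clipped pauses still evoke cortical offset and onset responses, and attention alters them. So I may see unequal peaks with identical brainstem activity, in a direction I can't yet call. With proper controls I expect little or no difference, although the evidence is limited.

I'll take silences over 490 ms from each reader's track and zero the EEG during either reader's, without closing the gaps. Both fits will use that masked EEG, and I'll require matching baselines at negative lags before measuring anything. I also need the playlist changed. Sharing a reader doesn't make excerpts equivalent, so each must be heard both attended and ignored, in counterbalanced order.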